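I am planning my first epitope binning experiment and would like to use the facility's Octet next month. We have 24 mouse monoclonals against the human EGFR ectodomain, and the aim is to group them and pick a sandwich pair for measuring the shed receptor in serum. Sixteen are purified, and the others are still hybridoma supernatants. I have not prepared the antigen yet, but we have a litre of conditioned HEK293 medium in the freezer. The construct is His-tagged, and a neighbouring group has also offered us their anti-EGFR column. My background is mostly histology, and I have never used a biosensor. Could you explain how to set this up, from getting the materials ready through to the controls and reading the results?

I'd use a sandwich format, in which one antibody holds EGFR and you ask whether a second can still bind. The Octet reads protein accumulating on a dipped sensor, and capture sensors can take antibody straight from supernatant.

1. Purify the antigen by nickel and then size exclusion, keeping the monomer. Dialyse the medium first, as it can strip nickel. Aim for 1 mg, buying some if necessary. Skip the anti-EGFR column, which could leach antibody that masks an epitope. It might also select particular forms of this heavily glycosylated protein, shifting binding even at epitopes far from its own.

2. Book training and two or three days of instrument time. Order anti-mouse Fc capture (AMC) sensors, black plates and irrelevant mouse IgG. Isotype your antibodies, since IgM and IgG3 capture poorly, and concentrate supernatants containing under 10 µg/mL.

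3. Soak sensors for ten minutes in PBS with 0.1% BSA and 0.02% Tween 20, also your diluent. Use 200 µL per well at 1,000 rpm.

4. Pilot each antibody against EGFR. Any that lose antigen quickly are best used only as the second antibody.

5. Load the first antibody at 10 to 20 µg/mL, block with irrelevant IgG at 100 µg/mL, bind 100 nM EGFR, then add the second antibody at 10 to 20 µg/mL. Allow five minutes each, with buffer baselines between. Regenerate with brief dips in 10 mM glycine, pH 1.7, and test pairs in both orders.

6. Include each antibody against itself to define competition, a no-antigen control to reveal incomplete blocking, and buffer and medium blanks.

7. Subtract the self-pair signal and normalise to antigen captured. A clear rise means both antibodies fit, while none means competition. The software groups similar patterns into bins. Repeat one-way blocking with more antibody, as it often reflects weak binding.

Take three or four slowly dissociating pairs from non-competing bins into ELISA, in both orientations. Choose on spike recovery and dilution linearity in real serum, because native soluble EGFR may differ from your construct.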